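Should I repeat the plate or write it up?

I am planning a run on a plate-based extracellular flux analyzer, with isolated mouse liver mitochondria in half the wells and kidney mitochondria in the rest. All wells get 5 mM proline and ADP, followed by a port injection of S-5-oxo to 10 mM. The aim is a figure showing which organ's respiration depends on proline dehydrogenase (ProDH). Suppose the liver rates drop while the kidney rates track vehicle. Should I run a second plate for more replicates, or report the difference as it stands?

A quick write-up would wrongly label kidney respiration as independent of ProDH. Mouse kidney mitochondria do respire on proline through that enzyme, but at these concentrations S-5-oxo inhibits detectably only in the liver preparation. Why is unknown. More replicates would leave you with the same problem of interpretation, so spend the second plate on tetrahydro-2-furoic acid (THFA), which inhibits both.

For each organ, set up wells at 37 °C with 5 mM proline and 2 mM ADP. Check your standard medium for other fuels. Glutamate plus malate would hide the proline response, while succinate would distort it through synergy with proline.

Load the ports with vehicle or a THFA series reaching 10 mM in the well, using fresh stocks matched for pH. Give the same injections to separate wells with succinate as the only fuel. THFA needs millimolar doses, so you need those wells to reveal any general suppression of respiration. Compare each dose with its own organ's vehicle wells.

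Should the proline wells still show no response, test the enzyme in tubes, with and without inhibitor:

1. Combine 0.25 mg mitochondria, 10 µg alamethicin, 1 µM cytochrome c and 10 mM proline in 50 mM phosphate at pH 7.4.
2. Incubate at 25 °C for 30 minutes.
3. Add 10% trichloroacetic acid at half the final volume, and fresh 0.1 M 2-aminobenzaldehyde in 40% ethanol at one-tenth the final volume.
4. Let the color develop for 30 minutes, then measure absorbance at 440 nm against a blank lacking proline.

THFA at 10 mM should eliminate most activity from either organ. Unresponsive wells argue against ProDH only when you have shown nearly complete enzyme inhibition under matching conditions.

Run the second plate with THFA, and base your figure on its dose response alongside the succinate controls.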